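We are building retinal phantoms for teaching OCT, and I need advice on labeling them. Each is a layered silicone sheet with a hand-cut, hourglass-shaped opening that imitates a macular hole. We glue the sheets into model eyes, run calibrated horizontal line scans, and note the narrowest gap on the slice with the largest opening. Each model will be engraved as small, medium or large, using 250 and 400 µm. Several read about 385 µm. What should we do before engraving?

Remeasure them across directions first. Hand-cut openings may be oval, and gluing can leave the long axis pointing anywhere. The diameter to engrave is the tightest gap along that axis. Horizontal slices usually miss it, so your 385 µm models could really be large.

Take about 24 radial sections through each opening's center, select the one where it is widest, and measure the waist parallel to the base. Label the model from that reading.

In patients, standard rasters fall short by around 50 µm, but do not borrow that figure for silicone. Your paired readings will reveal your own shortfall.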